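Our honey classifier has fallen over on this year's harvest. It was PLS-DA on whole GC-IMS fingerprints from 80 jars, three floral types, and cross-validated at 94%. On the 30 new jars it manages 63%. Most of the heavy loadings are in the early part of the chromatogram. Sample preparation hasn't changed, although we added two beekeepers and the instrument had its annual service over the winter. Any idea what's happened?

My best bet is that the service shifted your retention or drift times. Whole-fingerprint models compare fixed coordinates, so narrow early peaks can easily move off their loadings. Overlay old and new runs, ideally of your ketone standard, and check the service report for column, flow or temperature changes. If peaks have moved, normalise drift to the reactant ion peak, align retention times and refit.

The model may also have learned last year's conditions. The early region is rich in ethanol, acetone and other volatiles that reflect storage and fermentation. Try refitting without it, or use integrated peaks, which also tolerate shifts better.

Finally, 94% may have been optimistic if related jars or replicates were split across folds. Revalidate leaving out whole beekeepers, with scaling and variable selection inside each fold. If the new errors cluster in your two new suppliers, check their floral labels by pollen analysis.

To separate instrument from harvest, rerun about ten well-stored old jars covering all three types through the unchanged model. If they now fail, suspect the instrument, although ageing can alter intensities. If they pass, your training set was probably too narrow.

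In that case, train on both harvests and test on fresh jars. Freeze aliquots of a pooled honey to run with every batch, so you catch the next shift early.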